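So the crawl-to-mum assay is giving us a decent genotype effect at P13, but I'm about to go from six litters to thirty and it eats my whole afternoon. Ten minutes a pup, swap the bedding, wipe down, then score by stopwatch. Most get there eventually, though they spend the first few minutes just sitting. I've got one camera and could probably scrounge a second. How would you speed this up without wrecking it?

I'd tackle the sitting first, then run several arenas at once and score from video, keeping the ten minutes for now.

If you're swapping in clean bedding, that's the likeliest cause. Pups this age can freeze on an unfamiliar floor even with mum present. For a standard cage, start with 30 cc of soiled bedding from the litter's own cage mixed into 100 cc of clean corncob, spread evenly so no patch draws them away. Lay a new portion for every pup, and match days since cage change across litters. Next is chilling, so hold pups together at about 32 to 34°C and avoid cold trays. Bright light and handling can also stall them, so use dim light and transfer them in a cup.

The sitting could also be the phenotype, so check whether the genotypes differ in setting off or in travelling. Try the changes on two pilot litters, splitting littermates between old and new conditions. If they set off sooner, five minutes may be enough. Confirm that the genotype effect survives before switching, and analyse the original six litters separately. If the effect lies in the initial pause, it may reflect fear rather than attachment. To pursue that, leave the conditions alone and take your savings from parallel running.

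Either way:

1. Fit two to four identical arenas under your camera, with opaque walls and enough separation to limit shared odours and calls. Each needs its own dam, so run different litters side by side and balance genotypes across arenas. Use the second camera if matings are synchronised enough to fill more.
2. Make a spare set of trays, so one is cleaned, dried and loaded while the other runs. Portion out each litter's bedding beforehand.
3. Track with ezTrack or EthoVision, or score at high playback speed in BORIS, blind to genotype. Record time to leave the start and travel time separately, and check about twenty trials against your stopwatch.
4. If arrival is your only measure, stop each trial on arrival. Before lowering the cap, reanalyse trials run under your chosen conditions with cutoffs at five and seven minutes. Shorten it only if most controls still arrive and the effect holds, treating non-arrivals as censored and accounting for litter.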